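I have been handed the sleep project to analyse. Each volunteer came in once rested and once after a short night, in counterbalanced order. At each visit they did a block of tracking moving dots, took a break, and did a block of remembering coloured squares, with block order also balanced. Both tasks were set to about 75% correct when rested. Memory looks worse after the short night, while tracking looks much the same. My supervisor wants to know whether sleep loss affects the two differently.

Could the steady tracking be misleading? That happens when tracking runs inside the memory delay: the colours must outlast it, people may favour the dots, and the cost lands on memory. Testing mutual interference then calls for a shared start, simultaneous probes and one question revealed afterwards.

Here, though, the tasks occupied separate blocks. Nobody held colours while tracking, so neither task could be sacrificed for the other. I will fit the usual logistic model with task, sleep and their interaction, allowing for differences between volunteers, and report the interaction with its confidence interval.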